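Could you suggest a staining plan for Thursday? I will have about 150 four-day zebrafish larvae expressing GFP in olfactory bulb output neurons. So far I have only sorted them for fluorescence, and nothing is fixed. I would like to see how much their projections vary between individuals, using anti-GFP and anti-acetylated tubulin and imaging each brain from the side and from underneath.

Skip paraformaldehyde, or you face roughly twelve hours removing eyes and jaws by hand. Fix the anesthetized fish overnight at 4°C in 2% trichloroacetic acid in PBST (PBS containing 1% Triton X-100). Wash, then rock in 1 mg/mL collagenase in PBS. Once they start crumbling, or at 20 minutes, wash again and swirl gently in a dish of PBST. Intact brains will drop free. Try a few first, since yields are undocumented. Your two antibodies suit this fixation, but others need checking, and bright-field anatomy will look indistinct.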